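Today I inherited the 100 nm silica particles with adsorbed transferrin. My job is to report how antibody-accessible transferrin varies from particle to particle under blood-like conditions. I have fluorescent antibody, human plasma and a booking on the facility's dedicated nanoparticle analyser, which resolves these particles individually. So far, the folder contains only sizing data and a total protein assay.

Most people would stain in buffer, but that could overstate access tenfold or more, however sensitive the detector. I'll also titrate in 50% transferrin-depleted plasma and read unwashed. I expect only 5–20% of the buffer plateau, probably through screening by loosely bound proteins. That range rests on few systems, so I'll check mine, first ensuring that one twentieth remains detectable.

Plasma exposure, washing and then buffer staining will test whether transferrin stays on. Staining, washing and then adding plasma will test the optics. If both match buffer and depletion is complete, I'll report hindered access.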